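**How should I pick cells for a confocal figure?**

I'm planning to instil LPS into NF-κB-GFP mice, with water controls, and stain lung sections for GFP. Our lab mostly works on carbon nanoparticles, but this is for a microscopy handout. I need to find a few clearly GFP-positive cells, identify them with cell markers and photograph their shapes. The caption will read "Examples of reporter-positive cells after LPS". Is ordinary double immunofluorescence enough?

Yes, use ordinary double immunofluorescence and pick the clearly positive cells. This stain misleads when people treat unstained cells as non-responders, as can happen after carbon nanoparticles, where reporter lungs may be blank despite an inflammatory exposure. Your caption describes only cells that did stain and concludes nothing about the others, so the usual workflow answers your question.

1. Inflate and fix the LPS and water lungs in the same way, then embed and section them according to your normal protocol. Cut sections thick enough to show the cell shapes you want.
2. Carry out whatever antigen retrieval your antibodies require, then permeabilise and block the sections.
3. Incubate with anti-GFP and a cell marker antibody raised in a different host species. Pro-surfactant protein C identifies type II cells, and CD68 on a neighbouring section is a common choice for macrophages. Both epithelium and macrophages stain for GFP after LPS, so both are worth including.
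4. Wash, and add cross-adsorbed secondary antibodies with well-separated fluorophores. Wash again, counterstain the nuclei with DAPI and mount. Process the water sections in the same batch.
5. Set laser power and gain on an LPS section so that bright cells are not saturated. Keep those settings for the water sections, and acquire the channels sequentially.
6. Search at low magnification for cells well above the water background. Switch to a high-power objective and collect a z-stack through each, choosing cells in which GFP and the marker surround the same nucleus.
7. Export the single channels and a merged view, applying the same display settings to LPS and water images, and add scale bars.

Label each example with its cell type, place a water panel beside the set, and use the caption as you have written it.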